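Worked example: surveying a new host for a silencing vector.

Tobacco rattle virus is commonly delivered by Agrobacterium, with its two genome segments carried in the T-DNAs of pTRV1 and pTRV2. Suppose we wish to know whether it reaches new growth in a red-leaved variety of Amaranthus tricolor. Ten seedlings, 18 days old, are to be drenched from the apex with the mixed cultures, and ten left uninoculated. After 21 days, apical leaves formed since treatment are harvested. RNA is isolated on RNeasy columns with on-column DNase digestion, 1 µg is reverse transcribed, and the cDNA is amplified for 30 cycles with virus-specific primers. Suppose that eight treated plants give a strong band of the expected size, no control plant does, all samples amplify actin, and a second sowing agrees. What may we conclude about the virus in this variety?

Your treated plants differ from the controls in having received bacteria and plasmid as well as a potential virus, so any signal from the inoculum would not cancel. Neither the clean controls nor actin excludes it, and a second sowing would repeat it. Agrobacterium can persist on a drenched shoot, and its plasmids carry your primer sites.

However, a strong band at 30 cycles typically needs, roughly, thousands of starting copies or more. The sampled leaves grew after treatment and should carry only a small share of the inoculum. The column removes most DNA, DNase plausibly cuts the remainder a hundredfold or more, and only a fraction of the extract enters the PCR. Carryover might give an occasional faint band, but strong bands in eight plants would require heavy colonisation or failed digestion in both sowings. Running the same RNA without reverse transcriptase would check this cheaply.

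The other difference is that the drench touched the apex, where some of the harvested leaves may already have existed as primordia. Cells transformed there could transcribe viral sequences from the T-DNA without any infection, and DNase would not remove that RNA. Yet transformation of unwounded, enclosed primordia is inefficient, transient expression usually peaks within days, and three weeks of growth would greatly dilute what remained. Replicating virus explains a strong, reproducible signal much more readily. If you wanted formal proof, pTRV2 alone would be the matched control, since it supplies bacteria and transcript but no replicase.

You may reasonably conclude that the virus infects this variety and reaches new growth, in about eight of ten seedlings under these conditions. Because you inoculated the apex, this does not define how far it travelled or by which route. Nor does it show silencing, which needs a host-gene insert, such as phytoene desaturase, and a measured fall in that transcript.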